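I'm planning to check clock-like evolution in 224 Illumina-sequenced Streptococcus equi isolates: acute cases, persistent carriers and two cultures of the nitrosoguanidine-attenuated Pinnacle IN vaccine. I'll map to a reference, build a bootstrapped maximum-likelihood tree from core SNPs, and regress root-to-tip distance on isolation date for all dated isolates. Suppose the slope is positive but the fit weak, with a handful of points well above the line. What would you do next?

Before reading the weak fit as a poor clock, I would put names on the high points, because your regression includes genomes whose mutations did not accumulate with time. Nitrosoguanidine introduces many changes in a burst, mostly G:C to A:T transitions. S. equi gains very roughly one core SNP per genome per year, so even a few dozen induced changes look like decades of extra evolution. The two Pinnacle cultures should sit well above the line if they are dated and included. Because the vaccine is live and can cause disease, some clinical isolates may descend from it and inherit the same excess. That could readily turn two outliers into a handful.

Persistent carriers are the other plausible source. Long residence in the guttural pouch may change the substitution rate, and an occasional lineage may become a mutator. That would give long individual branches scattered around the tree, whereas vaccine descendants would share one long stem with Pinnacle. Carriage alone does not make the dates wrong, since the bacteria keep evolving until they are sampled.

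Recombination or mismapping in prophages and repeats could also add SNPs. This is less likely to dominate in the core genome of such a clonal organism, and would appear as tight SNP clusters. Nitrosoguanidine can cluster mutations too, so check the spectrum before calling those recombination.

I would next colour the tree and residuals by vaccine, acute and carrier status, and check vaccination histories for anything grouping with Pinnacle. Then remove the whole vaccine-derived clade, including clinical members, re-estimate the root and repeat the regression. I expect the worst outliers to disappear and the fit to improve. Compare acute and carrier isolates in what remains, keeping carriers unless there is a specific reason to exclude them, and run a date-randomisation test. Only then would I estimate a rate, using a relaxed clock if real variation persists.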